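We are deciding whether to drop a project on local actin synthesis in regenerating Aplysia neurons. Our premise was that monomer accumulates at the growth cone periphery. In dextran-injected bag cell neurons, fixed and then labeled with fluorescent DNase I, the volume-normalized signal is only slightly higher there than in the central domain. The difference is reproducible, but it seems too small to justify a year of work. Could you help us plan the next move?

Hold the decision until you know how much of that signal can be washed out. DNase I labels filament pointed ends and mitochondria as well as monomer. Central mitochondria also displace dextran, so they may be hiding a larger gradient.

Set up paired dishes from several cultures, aiming for a dozen cones per group. Process one normally. Give its living partner 3–5 minutes in 100 mM PIPES (pH 6.9) containing 1% Triton X-100, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, 10 µM phalloidin and 10 µM taxol, brought to about 1000 mOsm with salts and sucrose. Rinse once before fixing. Use 5 µg/mL DNase I and identical imaging throughout.

Each region's residual fraction, f, is its mean background-subtracted DNase I intensity in extracted cells divided by that in normal cells. Expect a larger fraction centrally, though support for this is limited. Hypothetically, 0.2 peripherally and 0.5 centrally would multiply your enrichment by 0.8/0.5, or 1.6. This estimate is unvalidated, so keep the original beside it. If f is larger peripherally, even your small gradient could be an artifact.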